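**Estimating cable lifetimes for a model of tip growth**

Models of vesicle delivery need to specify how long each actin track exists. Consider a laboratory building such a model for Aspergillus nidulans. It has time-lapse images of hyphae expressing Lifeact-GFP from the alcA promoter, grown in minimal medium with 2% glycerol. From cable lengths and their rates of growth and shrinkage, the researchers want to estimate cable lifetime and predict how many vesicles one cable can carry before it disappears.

The customary procedure is to treat glycerol as giving harmless, moderate expression and enter the measured values directly. However, even this amount of Lifeact stabilizes actin. Cables become about three times too long and elongate about six times too slowly. Because growth time is length divided by rate, the errors multiply, inflating it nearly twentyfold. Normal colony size gives no warning.

The inputs must therefore be measured again at lower expression.

1. **Replace the medium.** Use minimal medium with 2% threonine plus 0.01% glucose for both overnight growth at 28°C and imaging. The inducer, restrained by a trace of repressor, yields less Lifeact than glycerol and allows largely normal dynamics.
2. **Calibrate the glucose.** Compare accurately prepared concentrations around 0.01% in the imaging chambers, selecting the least fluorescent condition in which cables can be followed. Signal nearly vanishes at 0.1%, and glucose-free threonine produces swollen tips and stable meshes. Use the same inoculum, volume and culture time throughout.
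3. **Measure the cables.** Collect images every 100–200 ms for 30–60 s. For each cable remaining in focus, obtain separate elongation and shrinkage rates as length change over time, and record its length, L, just before disassembly.
4. **Check the values.** Tips should be normally shaped, with cables of about 2–5 µm and rates of roughly 0.4–0.6 µm/s. Long, sluggish cables call for a little more glucose. Where possible, compare with a Lifeact-free strain expressing alcA-driven GFP-tropomyosin on 2% glycerol, which gives native levels of that marker.
5. **Calculate lifetime.** Assuming steady rates and no pauses, lifetime = L/(elongation rate) + L/(shrinkage rate). Multiplying by the model's vesicle loading rate gives the predicted deliveries per cable.

The evidence behind this medium is slight, and cables may remain somewhat long and slow. Running the model with the tropomyosin values as well shows whether that residual bias matters. A different promoter, copy number or species requires fresh calibration.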